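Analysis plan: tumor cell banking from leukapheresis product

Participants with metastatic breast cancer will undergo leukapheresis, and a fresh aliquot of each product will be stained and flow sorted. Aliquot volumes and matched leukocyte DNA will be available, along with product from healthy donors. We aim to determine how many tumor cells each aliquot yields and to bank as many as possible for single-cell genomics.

**Selection.** CD45 will not be used for exclusion or bead depletion. Tumor cells can acquire it from leukocyte vesicles, so either step could remove cells we intend to bank. A lineage channel will combine CD3, CD14, CD16, CD19, CD20 and CD56, with CD45 recorded separately.

**Fractions.** Using generous scatter gates, we will sort live, nucleated, EpCAM-positive singlets into lineage-negative CD45-negative, lineage-negative CD45-positive, and lineage-positive fractions. Fully stained donor product and fluorescence-minus-one controls will set the EpCAM threshold.

**Verification.** The third fraction is retained because breast tumor cells can also carry CD3 or CD14. Its events will be imaged before being counted or discarded, and the second fraction will be imaged for doublets. Where possible, copy-number profiles from all fractions will be compared with matched leukocytes, allowing for most cells failing quality control.

**Outcome.** Yield per mL will equal (both lineage-negative fractions + verified lineage-positive cells) / aliquot volume. Each fraction will also be reported.

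**Limitations.** Purity in this material is uncertain, so equal volumes of donor product will establish each fraction's background. Clusters and EpCAM-negative cells will be missed.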